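mTOR inhibitors are not a stand-in for starvation

When studying protein recruitment to lysosomes, it is tempting to treat starvation and mTOR inhibition as interchangeable, since both lower mTORC1 activity. That inference is unsafe, because they can move a protein in opposite directions. In cultured human cells, an hour of starvation increases Rag-dependent recruitment of the AP-5/SPG11/SPG15 complex, whereas Torin1 or rapamycin drives it off lysosomes, below the fed baseline.

Run the treatments side by side. Compare fed cells with cells given 250 nM Torin1 or 200 ng/ml rapamycin in medium, and with cells washed three times and starved in PBS containing calcium and magnesium. Start with 1 h at 37°C. Fix in 3% formaldehyde, permeabilize with 0.1% saponin, and stain for your protein together with mTOR, using LAMP1 in parallel to identify lysosomes. Acquire unsaturated confocal images with identical settings, then count puncta at one threshold in at least 20 cells per condition, with three replicates. Do not score overall brightness, because released protein can make cells look brighter.

Rag GTPases recruit mTORC1 through RAPTOR in fed cells. Starvation releases mTORC1, while the drugs leave it on lysosomes. One possible explanation for the loss of the complex is that retained mTORC1 blocks its binding. Alternatively, the drugs may change Rag nucleotide loading. The side-by-side comparison works whichever is right. However, mTOR location alone does not reliably predict recruitment: GDP-locked RagC brings both mTOR and SPG15 to the same organelles, and removing lysosomal mTOR by RAPTOR knockdown does not increase SPG15 recruitment.

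In your own system, agreement between drug and starvation means this concern does not apply to that readout, while disagreement means neither can replace the other.

The loss is established for tagged SPG11 and SPG15 in fed HeLa cells at the doses and time above. Torin1 also lowers lysosomal levels of the four AP-5 subunits. For other doses or times, neurons, drugs added during starvation, or other Rag partners, assume neither that the treatments agree nor that they oppose each other.

By default, treat starvation and mTOR inhibition as separate perturbations, run both against a fed control, and stain for mTOR alongside your protein.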